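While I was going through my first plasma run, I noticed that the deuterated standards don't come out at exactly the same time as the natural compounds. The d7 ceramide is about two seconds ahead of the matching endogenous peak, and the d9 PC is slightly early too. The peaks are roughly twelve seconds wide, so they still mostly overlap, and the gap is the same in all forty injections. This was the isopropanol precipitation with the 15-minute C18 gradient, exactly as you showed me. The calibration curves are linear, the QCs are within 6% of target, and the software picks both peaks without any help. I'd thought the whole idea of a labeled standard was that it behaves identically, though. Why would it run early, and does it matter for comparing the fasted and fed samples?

Nothing is wrong, and your fasted versus fed comparison should be fine. Deuterated compounds normally elute slightly early on C18. Carbon-deuterium bonds are effectively a little shorter and less polarizable than carbon-hydrogen bonds, so the molecule sticks slightly less to the stationary phase. The shift tends to grow with the number of deuteriums and depends on where they sit. Labeled standards behave almost identically, and two seconds is an ordinary amount of "almost."

The shift would matter only if something suppressed ionization sharply enough to affect one peak more than the other, and did so differently between your groups. With peaks that mostly overlap, a constant gap over forty injections and QCs within 6%, you have no sign of that.

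Since fed plasma carries more triglyceride, one easy reassurance is to plot the raw internal standard areas by group from the data you already have. Similar areas mean there's little differential suppression to correct, and a modest difference is what the standard is there to handle. Only if they differed substantially would I dilute a few samples from each group and confirm that the analyte-to-standard ratios hold.

Keep the method as it is, let each peak be integrated at its own retention time, and go ahead with the comparison using the area ratios.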